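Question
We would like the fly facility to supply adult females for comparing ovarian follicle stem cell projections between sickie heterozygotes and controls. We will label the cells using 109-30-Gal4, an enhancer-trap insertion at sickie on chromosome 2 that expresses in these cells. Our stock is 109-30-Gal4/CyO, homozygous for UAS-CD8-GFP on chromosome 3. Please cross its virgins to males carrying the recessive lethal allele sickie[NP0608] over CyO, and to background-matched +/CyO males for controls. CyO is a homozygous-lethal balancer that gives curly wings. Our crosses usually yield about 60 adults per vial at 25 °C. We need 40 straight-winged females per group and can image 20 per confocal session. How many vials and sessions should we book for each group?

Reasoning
Let's begin with the ordinary arithmetic. CyO homozygotes die, so a third of the adults should have straight wings, and half of those will be female. That gives ten useful females per vial, or four vials and two sessions per group with no margin. Each inherits one copy of UAS-CD8-GFP, so reporter dosage is matched, and curly wings score reliably at 25 °C.

But that assumes the straight-winged class survives, so what exactly is its genotype? In the control cross it is 109-30-Gal4 over a wild-type chromosome. In the experimental cross it is 109-30-Gal4 over sickie[NP0608], and the driver is itself inserted at sickie. Those females have no untouched copy of the locus.

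Could the insertion be harmless? Many enhancer traps are, and expression alone tells us nothing about disruption. However, you keep this one over CyO while the reporter is homozygous, which suggests that the driver chromosome is lethal or sterile when homozygous. An unrelated mutation could explain that, but damage to sickie is the simplest explanation. If so, the driver may fail to complement NP0608, leaving few or no straight-winged adults however many vials you set up.

Would scaling up to collect rare survivors help? It would give you females with both copies impaired, compared against controls that are effectively the heterozygotes. You would fill the sessions and answer a different question.

I think failure to complement is more likely than not, though the stated facts don't prove it. Fortunately, counting wings tests it in about two weeks. Two experimental vials should give roughly forty straight-winged flies among 120 adults if viability is normal, so a severe shortage would be unmistakable beside the controls.

I would therefore order two pilot vials per cross and book no confocal time yet. If both give about a third straight-winged flies, proceed with five vials and two sessions per group, reporting the genotype as driver over NP0608. If the experimental class is missing or depleted, drop this cross and use a follicle stem cell driver located outside sickie.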